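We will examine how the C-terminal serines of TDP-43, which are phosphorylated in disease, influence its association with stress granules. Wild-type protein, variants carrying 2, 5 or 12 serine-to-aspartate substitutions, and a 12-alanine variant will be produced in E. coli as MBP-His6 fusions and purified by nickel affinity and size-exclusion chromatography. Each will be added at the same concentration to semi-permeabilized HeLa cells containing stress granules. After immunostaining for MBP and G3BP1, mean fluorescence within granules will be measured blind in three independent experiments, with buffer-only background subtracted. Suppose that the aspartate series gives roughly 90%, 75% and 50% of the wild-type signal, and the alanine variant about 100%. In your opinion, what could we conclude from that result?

Let's start with what the signal counts. We detect MBP, which is identical in every construct, so the substitutions shouldn't alter antibody binding. We also add equal amounts of purified protein, which removes differences in expression and turnover.

Could anything run out or saturate? As a rough estimate, 100 µL of 100 nM protein holds 10 pmol, while 100,000 cells retaining a million molecules each would take under 0.2 pmol. The bath therefore stays nearly full. Diffusion across a cell takes seconds to a minute, against an incubation of presumably many minutes. Saturation of granule sites or antibody would tend to compress differences, so it could flatten the top of our series but would hardly create a graded twofold drop.

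Next we should ask how well aspartate stands in for phosphoserine. Aspartate carries one negative charge, whereas the bulkier phosphoserine carries roughly 1.5 to 2 at neutral pH. Our series adds 2, 5 and 12 charges, so the last resembles roughly six to eight phosphates in charge alone. To reverse our reading, real phosphates would need to create an attraction that outweighs their stronger repulsion. A phosphate-specific binding partner could do that, but nothing here suggests one, and our signal falls steadily, by about four to five percentage points per added charge. Meanwhile, twelve alanines change nothing, so losing the serine hydroxyls doesn't explain the drop.

We can conclude that negative charge at these C-terminal sites progressively reduces TDP-43's association with stress granules in this assay, roughly halving it at twelve substitutions, although the 10% step alone may be within noise. The alanine result fits, because bacterial wild-type protein is also unphosphorylated. This supports the idea that disease-associated phosphorylation opposes granule association. The size of the effect for real phosphates, and whether weaker self-association or weaker binding to granule components causes it, remain separate questions.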